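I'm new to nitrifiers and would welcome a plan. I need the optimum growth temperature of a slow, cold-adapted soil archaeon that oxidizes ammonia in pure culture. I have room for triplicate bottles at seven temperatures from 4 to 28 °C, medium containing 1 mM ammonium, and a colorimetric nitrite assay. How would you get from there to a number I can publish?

Run your series, then keep the fastest cultures and the next warmer set going. An archaeon of this kind can lead at one temperature initially yet slow there with each transfer, so one batch can overshoot the optimum by about 3 °C.

At 600–700 μM nitrite, transfer 20% v/v into fresh medium at the same temperature, starting with three passages altogether. Compare slopes from the linear parts of the semi-log nitrite plots. Wherever they keep falling, drop that temperature and passage the next cooler one. Publish the fastest temperature at which the rate stays level.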